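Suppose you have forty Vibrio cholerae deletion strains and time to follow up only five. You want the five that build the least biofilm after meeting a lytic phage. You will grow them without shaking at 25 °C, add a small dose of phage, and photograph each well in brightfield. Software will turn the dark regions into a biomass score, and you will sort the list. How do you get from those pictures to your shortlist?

Your instinct is to catch every dark object. But some biofilm-defective mutants answer infection, with one phage at least, by forming aggregates. Wild type lyses too, yet does not make them. They appear even without VPS, the matrix polysaccharide, so seeing a clump does not tell you that VPS-dependent biofilm is there. Nobody has shown that this hides a defect, but whatever enters the mask gets credited to the mutant.

So add a forty-first strain, ∆vpsL, and give it phage. It cannot make VPS, and it shows you what should not count. Image it beside wild type for the whole run, score both with and without an area cap, and look at the masks. Is the uncapped null near zero? Then skip the cap. Does it score appreciably? Then choose a cutoff that removes its aggregates and spares wild-type biofilms, and use it everywhere. If none works, label the matrix.

Once the null reads near zero and wild type still counts, sort your list. Check the order with a matrix-gene luciferase reporter, which reads promoter activity without segmentation, and pick your five.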